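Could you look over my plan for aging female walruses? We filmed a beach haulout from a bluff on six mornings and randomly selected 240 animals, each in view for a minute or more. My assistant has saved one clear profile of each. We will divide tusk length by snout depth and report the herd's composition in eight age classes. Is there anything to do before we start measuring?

Go back to the footage first. Even a clear profile can hide a tusk tilted toward or away from the lens, which shortens it and makes the animal score young. Step through each animal's frames, however good the saved picture looks, and measure where the tusk is most nearly perpendicular to your line of sight. Perhaps a third of fine assignments could change. That figure is uncertain, so score a subsample both ways. If you cannot search the footage, report 0–2, 3–5 and 6+ years, which shift much less, and state that ages probably still run low.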